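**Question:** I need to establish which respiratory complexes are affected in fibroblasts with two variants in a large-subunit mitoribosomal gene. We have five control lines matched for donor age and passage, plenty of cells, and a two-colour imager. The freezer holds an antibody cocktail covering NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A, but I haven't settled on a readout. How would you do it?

**Best answer:** Most people would worry about variation among fibroblast lines, but your five matched controls cover that.

I'd think harder about representing each complex by one protein. A test that an unfinished product can pass will overcount finished ones. In chromosome research, DNA that stays with the cohesin ring through cold salt washes is scored as loaded, although a partway intermediate survives those washes too.

Your equivalent is MT-CO2. Despite being mtDNA-encoded, it can look normal in a severe mitoribosomal defect while complex IV is deficient, though nobody knows how often. Low NDUFB8 alone would then pass for isolated complex I deficiency.

Run the cocktail, but add nuclear-encoded COX4. It migrates near NDUFB8, so use another host species and your second channel, and never treat it as a loading control. Measure respiratory chain activities as well. Clear complex IV only when activity and several subunits are normal, and don't hold preserved MT-CO2 against the variants.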